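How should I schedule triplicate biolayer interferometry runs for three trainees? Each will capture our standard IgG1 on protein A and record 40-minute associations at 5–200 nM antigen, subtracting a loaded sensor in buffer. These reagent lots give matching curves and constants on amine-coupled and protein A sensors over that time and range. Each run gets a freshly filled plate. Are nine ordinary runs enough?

**Best answer:** Evaporation accumulating over the day would be the usual objection, but your fresh plates deal with that.

More interesting is that a reversibly held layer enters a new liquid, which can dislodge it, much as a large dose of ionic liquid can lift a carbon coating and leave droplets resting on its support. For that to mislead you, your antibody would have to be one of those that leave protein A faster after binding antigen. The buffer reference would then miss the extra loss, and the plateau would come early and low.

But your curves match those from covalently attached antibody, which cannot leave that way, at the same concentrations and duration. Ordinary referencing is sound for this pair. Book the nine runs, subtract each run's buffer reference and fit as usual.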